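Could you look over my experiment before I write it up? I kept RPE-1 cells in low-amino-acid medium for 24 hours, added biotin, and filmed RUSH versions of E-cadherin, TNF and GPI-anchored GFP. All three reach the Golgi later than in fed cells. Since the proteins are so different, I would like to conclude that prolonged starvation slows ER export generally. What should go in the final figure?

Your three proteins all leave a streptavidin hook in response to biotin. Slower biotin entry or unhooking would delay every one, even with normal export. The figure needs cargoes that bypass that step.

Add a cargo held by self-aggregating mutant FKBP, and free it with 50 µM synthetic FKBP ligand. Also knock a SNAP-tag into the ERGIC-53 locus, giving you a cargo that requires no release. Both can look normal after a day of starvation while RUSH still lags, although the reason is unsettled and your cells may differ.

Run everything fed, starved for 2 hours and starved for 24 hours, delivering triggers in matching medium. The short starvation checks that each assay can detect slowing. Begin with about 20 cells per condition and three independent experiments.

For released cargoes, measure intensity within a Golgi marker every minute and compare arrival half-times. For ERGIC-53, image every few seconds and compare the initial intensity slopes of new peripheral puncta as an export proxy.

Plot each assay's starved-to-fed ratio with its confidence interval. Write "general" only if all three approaches show slowing.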